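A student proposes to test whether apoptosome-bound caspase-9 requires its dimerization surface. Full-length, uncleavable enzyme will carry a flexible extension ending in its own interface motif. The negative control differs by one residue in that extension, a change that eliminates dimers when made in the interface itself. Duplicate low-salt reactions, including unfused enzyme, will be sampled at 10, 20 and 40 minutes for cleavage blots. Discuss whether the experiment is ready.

**Model answer.** The design labels a component inactive without establishing how much function survives. Partial function can produce a large effect when the component is plentiful or detection is sensitive, and then test and control share the very influence being studied. Deuterium imaging offers an example: lights can interfere whether on or off, probably because their drivers remain live, so comparing the two states wrongly clears them.

The two extensions are those two states. In the native dimer the change harms both partners, but the extension meets a normal surface at high local concentration, and probably still binds. With this enzyme form, activator and buffer, both extensions reduce activity essentially to zero. The student would misread specific inhibition as a side effect of fusion.

The experiment needs a scrambled control, because losing native dimerization doesn't make a tethered motif inert. Neither strong self-association nor apoptosome recruitment can be trusted to dislodge it, since whatever tightens partner binding may tighten capping. The student should reorder the motif to misalign its key contacts, leave composition and linker unchanged, and compare equal protein concentrations under the planned conditions. The block is specific if the native extension inhibits while the scramble is as active as unfused enzyme.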